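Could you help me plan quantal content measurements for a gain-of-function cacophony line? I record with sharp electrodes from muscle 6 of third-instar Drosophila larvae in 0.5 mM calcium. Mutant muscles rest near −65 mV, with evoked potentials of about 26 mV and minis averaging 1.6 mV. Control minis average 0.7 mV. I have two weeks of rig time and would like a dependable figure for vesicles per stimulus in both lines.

Spend that time measuring quantal size from evoked responses. Your mutant minis may contain several vesicles each, so dividing by their mean could cost you half the true count. Tetrodotoxin, calcium-free saline or BAPTA-AM can eliminate giant events while leaving the remaining minis too large, and the median stays high too.

1. Obtain the mean evoked amplitude, V, in 0.5 mM calcium, noting resting potential and input resistance.
2. Switch to about 0.14 mM calcium without tetrodotoxin, and adjust until roughly 80% of stimuli give no response. Do this for each line independently, because it matters more than anything else here. The mutant may need 0.1 mM or less. At that failure rate, Poisson statistics predict that about 90% of successes are single vesicles.
3. Give around 500 stimuli to gather about 100 successes. Stay well above threshold so that the nerve always fires, and accept only events at the expected latency.
4. Make an amplitude histogram and read q from the center of the first peak beyond the failures. Averaging the successes would include double releases.
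5. Compute m_low = ln(trials/failures). It describes only the low-calcium condition and is unreliable when failures are few.
6. For 0.5 mM calcium, use m = V/[q(1 − V/D)], where D is reversal potential minus resting potential. This roughly corrects nonlinear summation, provided resting potential and input resistance are similar in both salines.

Then reduce calcium once more. You should see more failures, fewer large responses and an unmoved first peak. The mean low-calcium response, with failures as zeros, divided by m_low should be close to q. A higher value suggests that vesicles are not released independently.

Support for multivesicular minis is indirect and rests on few genotypes, so do not assume 0.7 mV. A peak matching control minis favors that explanation, while a persistently higher one suggests bigger quanta.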